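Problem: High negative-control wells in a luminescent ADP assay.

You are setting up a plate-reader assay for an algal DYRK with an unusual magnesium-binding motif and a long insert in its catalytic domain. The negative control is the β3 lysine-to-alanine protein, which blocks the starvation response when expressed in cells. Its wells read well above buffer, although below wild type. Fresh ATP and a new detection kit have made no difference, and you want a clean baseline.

Likely cause: The control may still be a working kinase. A divergent DYRK can retain about half its activity without this lysine, whichever instrument reads the reaction. Blocking a cellular response does not rule that out, since a half-active mutant can interfere strongly while inactive ones do nothing.

Remedy: Select a control by measurement.

1. Alongside the lysine mutant, prepare an activation-loop tyrosine-to-phenylalanine mutant, a catalytic-aspartate mutant and substitutions at unusual loop residues.
2. Find a substrate and reaction time that give linear wild-type signal.
3. Run equal amounts of all proteins on one plate, in replicate, with a mock purification. Keep the detector unsaturated.
4. Calculate percent activity as 100 × (mutant − mock) / (wild type − mock).
5. Adopt a soluble, stable mutant that reads near mock.

Low readings from the other mutants argue against a shared contaminant. Because ADP also comes from ATP hydrolysis, confirm phosphate transfer directly, ideally to a native substrate. Evidence for this tolerance is narrow, so let your plate decide whether it applies.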